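Fluorescence counts on filters are meant to reveal how many diatoms house the symbiont Richelia, which normally shines orange. In some blooms it shines red, like the host's chloroplasts, and nobody knows why. Occupied diatoms are then logged as empty, however many are examined.

Likewise, sequencing a drug-target gene should reveal poorly susceptible strains of Mycoplasma bovirhinis. Standard reference-based primers, however, ignore a second version of the gene, and return reassuring reads when the mutation lies there. Both methods are blind to a variant, and repetition cannot cure that.

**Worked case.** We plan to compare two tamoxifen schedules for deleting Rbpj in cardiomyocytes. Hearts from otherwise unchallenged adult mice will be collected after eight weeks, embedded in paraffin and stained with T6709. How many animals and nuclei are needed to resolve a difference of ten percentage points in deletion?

Any such calculation presumes that the stain sees every form of its target, since a missed form creates bias that sampling never averages away. RBPJ in resting cardiomyocytes may be the counterpart of the red symbiont or the second gene. Both schedules would then seem almost perfect, at any sample size.

T6709 staining seems to depend on Notch activation, and can be nearly absent from unstressed hearts that contain RBPJ. Because experience is inconsistent between labs, pilot it alongside the total-RBPJ antibody D10A4, starting D10A4 at 1:300 after pH 9 retrieval. Include undeleted controls, which should show clear nuclei. Then set animal and nucleus numbers from the variation between and within hearts in the D10A4 counts.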